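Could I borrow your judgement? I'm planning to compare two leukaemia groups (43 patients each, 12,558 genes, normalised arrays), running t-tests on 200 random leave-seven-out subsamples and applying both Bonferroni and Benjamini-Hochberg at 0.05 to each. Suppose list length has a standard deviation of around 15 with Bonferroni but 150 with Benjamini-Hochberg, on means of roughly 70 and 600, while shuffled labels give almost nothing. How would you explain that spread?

I'd look first at spread relative to the mean: 15/70 is 21% and 150/600 is 25%, so the tenfold gap is mostly scale. Could 200 draws be too few? They estimate each standard deviation to roughly 5%, however many subsamples are possible, which is nowhere near enough error to matter. The shuffles also support a real group difference.

So I'd explain it by where the cutoffs fall. Bonferroni's is fixed far out in the tail, where few genes sit. Benjamini-Hochberg's lies among many borderline genes, and dropping seven patients moves correlated ones across together. Its cutoff also loosens as discoveries increase, amplifying each swing. Proportionally, though, the two list lengths are similarly stable.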